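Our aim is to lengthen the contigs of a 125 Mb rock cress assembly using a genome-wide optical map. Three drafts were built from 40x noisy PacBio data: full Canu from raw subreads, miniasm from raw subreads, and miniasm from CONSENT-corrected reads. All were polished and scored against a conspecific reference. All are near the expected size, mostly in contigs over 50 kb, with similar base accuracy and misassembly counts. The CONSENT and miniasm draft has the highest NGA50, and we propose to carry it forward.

Canu started from raw subreads, which makes its lower ranking credible. Its contiguity can collapse when CONSENT replaces its own correction, but no such replacement occurred. Miniasm has also been tried with and without prior correction. We will accept the ranking and proceed with the proposed draft.

1. We will digest its contigs computationally and align them to the map, retaining low-scoring placements. Single reads carry too few cut sites to place reliably.
2. We will number map fragments consecutively, keeping chromosomes separate.
3. Each corrected read will be labeled with the fragments spanned by its best contig alignment, or left unlabeled if that contig is unplaced.
4. Labels will be renumbered within chromosomes to close unused gaps.
5. We will reassemble with Kermit, which drops overlaps between reads lacking shared or adjacent labels. Label propagation will be disabled because it can lose sequence.

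Any gain is likely to be modest. Support for this procedure rests on error-free simulated maps, so we will keep the guided assembly only if it improves on the unguided NGA50 without adding misassemblies.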